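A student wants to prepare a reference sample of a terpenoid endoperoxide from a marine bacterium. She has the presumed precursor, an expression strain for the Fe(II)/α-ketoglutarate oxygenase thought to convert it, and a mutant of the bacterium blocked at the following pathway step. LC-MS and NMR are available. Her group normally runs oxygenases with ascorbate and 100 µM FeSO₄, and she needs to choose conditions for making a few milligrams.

**Which reaction should she try first, and why?**

She should begin without added iron. Surplus Fe(II), maintained by ascorbate, can open the peroxide and produce an isomer, leaving her with a reference sample of the right mass and the wrong structure. She purifies the enzyme without chelators to preserve its own metal. She then combines about 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. She incubates at 30 °C for 2.5 hours, taking earlier samples too.

If nothing forms, she can load the protein with iron and desalt it, or titrate iron up to about one equivalent, judging by which product appears rather than how much precursor disappears.

**How does she decide which peak to collect?**

She runs three companion reactions: one with 100 µM FeSO₄, one with 1 mM EDTA and one lacking α-ketoglutarate. The last two test cofactor dependence, although tightly bound iron may resist EDTA. Turnover without a supplement does not imply metal independence.

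After an acid-free quench, she compares retention times at each candidate mass, including gains of 31.990 and 47.985 Da for two and three oxygen atoms. A peak that displaces another of equal mass upon iron addition is suspect. A match to the metabolite accumulated by her mutant supports the true product. If iron leaves the products unchanged, the group's recipe is fine.

**How does she confirm her sample?**

She scales up the condition that preserves the product. Because the role of free iron is inferred from sparse evidence, she exposes a portion to Fe(II) and ascorbate without enzyme and looks for the isomer. NMR reveals an O–O bond only indirectly, so she also tries hydrogenolysis over palladium on carbon, expecting a gain of 2.016 Da. The diol may rearrange, however, and some peroxides give intractable mixtures.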